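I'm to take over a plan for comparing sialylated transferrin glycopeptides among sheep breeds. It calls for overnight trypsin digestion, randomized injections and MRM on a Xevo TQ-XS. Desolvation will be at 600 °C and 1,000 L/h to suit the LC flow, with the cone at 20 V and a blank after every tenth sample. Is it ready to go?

What makes me pause is that loosely attached groups must survive fierce conditions before anything is recorded. A treatment that strong can remodel molecules, and its products then look native. Membrane proteins heated in harsh detergent, for instance, can form aggregates that get read on a blot as natural sugar-modified forms. My spray might similarly create smaller glycoforms by shedding sialic acid, so I'd report less sialylation and more variety than the sheep possess.

The low cone voltage may be no protection. For an antibody glycopeptide on the related TQ-S, breakage depends on drying temperature, gas flow and somewhat on capillary voltage, and can persist through a flat cone ramp. For my peptide and model, that is only a suspicion.

Before starting, I'll measure the desialylated fraction produced from a purified sialylated glycopeptide. I'll vary those three settings together around 400 °C, 400 L/h and 3 kV, screen cone and offset too, and keep the least damaging combination that gives adequate signal.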